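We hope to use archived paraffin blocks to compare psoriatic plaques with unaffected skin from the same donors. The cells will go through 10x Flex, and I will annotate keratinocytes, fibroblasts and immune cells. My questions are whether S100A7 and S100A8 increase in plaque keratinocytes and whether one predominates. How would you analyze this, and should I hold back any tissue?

Yes, save some sections. Flex reports a gene by adding up its probes, which can disguise a count that comes almost wholly from one of them. This happens in fixed pancreatic organoid cultures with the Human Transcriptome Probe Set v1.1.0. It is not established for archived skin, so treat it as something to look for.

Where your genes are well detected, extract their rows from the raw probe-by-barcode matrix. Total each probe within every cell type and sample, including populations expected to be negative. See how the counts divide among probes, then work out a normalized plaque-to-unaffected fold change for each.

Consistent changes justify the ordinary sums, even with uneven totals. Seek a second assay when changes conflict beyond replicate variation, faint probes are too sparse to evaluate, or negative populations sit clearly above ambient RNA. Don't simply delete the faint probes, as they might capture a real isoform while the strong one might bind a related transcript.

Probe agreement cannot establish which gene predominates. Use the saved sections to confirm that with calibrated, gene-specific RT-qPCR on dissected epidermis.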